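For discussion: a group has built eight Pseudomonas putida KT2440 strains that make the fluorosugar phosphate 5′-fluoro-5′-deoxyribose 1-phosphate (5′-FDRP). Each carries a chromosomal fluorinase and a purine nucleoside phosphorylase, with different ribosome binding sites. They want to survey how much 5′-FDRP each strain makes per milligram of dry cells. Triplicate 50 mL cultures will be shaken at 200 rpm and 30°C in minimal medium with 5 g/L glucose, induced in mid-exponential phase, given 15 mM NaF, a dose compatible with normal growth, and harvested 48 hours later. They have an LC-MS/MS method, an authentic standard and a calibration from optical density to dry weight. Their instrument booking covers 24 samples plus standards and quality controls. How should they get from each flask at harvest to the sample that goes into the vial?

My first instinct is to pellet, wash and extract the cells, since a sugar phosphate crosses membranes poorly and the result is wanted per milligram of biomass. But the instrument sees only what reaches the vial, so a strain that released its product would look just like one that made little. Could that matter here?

Charge keeps a molecule inside only while the membrane is intact and nothing transports it out, and I have no assurance of either over 48 hours. Normal growth shows that enough cells divide to raise the optical density, which could happen while others leak. So I can't exclude product in the medium, although I can't work out its share either. Dry weight is only the denominator, and released product still counts as made.

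Running pellets and supernatants separately would need 48 samples, and eight strains in triplicate already fill the 24 places. Extracting whole culture captures both pools in one sample, so I can be confident in that choice without knowing the split. It does give a dilute extract containing salts that could suppress ionization.

I would mix each flask, read its optical density, and immediately transfer 1 mL of culture, cells and medium together, into 4 mL of cold 1:1 acetonitrile and methanol. I would bead beat it cold, spin out the debris and put the clear extract in the vial. Standards spiked into nonproducing culture and extracted identically would account for recovery and suppression and establish the quantification limit. The dilution-corrected amount, divided by the dry mass in that millilitre, gives 5′-FDRP per milligram.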